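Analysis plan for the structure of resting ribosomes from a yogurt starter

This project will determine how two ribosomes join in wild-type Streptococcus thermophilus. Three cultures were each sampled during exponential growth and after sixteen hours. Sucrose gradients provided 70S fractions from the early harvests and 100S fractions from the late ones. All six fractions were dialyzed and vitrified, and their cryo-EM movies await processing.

We will search all six fractions for dimers. This species has long-form hibernation promoting factor (HPF), whose dimers probably let single ribosomes pair after fractionation, so treating 70S samples as background could discard genuine particles. Because evidence across species is lacking, we will hand-count dimers (D) and monomers (M) and report 2D/(2D+M) per grid, without inferring cellular levels. Pairs with reproducible 30S–30S contacts will be classified together, labeled by fraction, and pooled if the labels mix. Any dimer-free control will come from an hpf deletion strain.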